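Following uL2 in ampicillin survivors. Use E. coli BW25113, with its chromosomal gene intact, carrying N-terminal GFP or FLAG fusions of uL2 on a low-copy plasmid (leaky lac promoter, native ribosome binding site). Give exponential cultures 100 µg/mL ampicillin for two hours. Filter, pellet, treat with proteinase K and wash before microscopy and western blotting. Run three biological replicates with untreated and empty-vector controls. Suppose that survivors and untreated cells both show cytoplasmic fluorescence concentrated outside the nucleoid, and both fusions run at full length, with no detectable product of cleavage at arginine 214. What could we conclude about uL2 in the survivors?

My first question is what the tags do besides report. With native uL2 competing for assembly, a fusion could be left outside ribosomes, and I would be following a free pool. To mislead me, that pool would have to supply most of the signal. Yet leaky, low-copy expression should be modest beside the abundant native protein, and free uL2 fusion would more likely spread through the nucleoid or form aggregates than mimic the nucleoid exclusion of ribosomes. The small FLAG tag also gives the same blot result as bulky GFP. I think a dominant free pool is unlikely, although only a sucrose gradient would demonstrate incorporation.

Then I consider proteinase K. It should digest protein released by lysed cells while leaving the cytoplasm of intact cells protected. Carried into the lysate, it could create fragments or destroy them, but it would hardly remove a fragment completely while sparing the full-length fusions. After washing, with intact bands, I see little reason to suspect it.

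Would I see cleavage at arginine 214? The N-terminal tag would stay on the larger piece, about 6–7 kDa shorter than the parent. That is readily resolved, especially with FLAG, though a scarce or rapidly degraded product could escape detection.

I would conclude that uL2, as reported by both fusions, remains predominantly full length in the cells that stay intact through ampicillin, with a distribution consistent with ribosome association, as in untreated cells. There is no evidence of relocation or substantial cleavage at arginine 214. This does not establish whether those ribosomes are translating or whether every intact cell can regrow.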